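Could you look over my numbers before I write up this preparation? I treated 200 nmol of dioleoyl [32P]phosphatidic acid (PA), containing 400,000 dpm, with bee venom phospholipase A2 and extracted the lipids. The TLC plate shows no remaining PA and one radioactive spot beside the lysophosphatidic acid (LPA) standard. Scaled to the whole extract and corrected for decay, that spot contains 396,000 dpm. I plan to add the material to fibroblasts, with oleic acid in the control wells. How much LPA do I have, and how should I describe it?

You have about 198 nmol of LPA, and you can describe the preparation as LPA plus oleic acid.

Your starting specific activity was 400,000 dpm divided by 200 nmol, or 2,000 dpm per nmol. Each LPA molecule keeps the phosphate of its parent PA, so dividing 396,000 by 2,000 gives the amount directly.

A lone radioactive spot can mislead when the venom enzyme carries phosphatase activity. Some LPA then becomes unlabelled monoolein, which stays with the lipids while its phosphate escapes into the water. That would leave the LPA spot well short of the input counts. Your spot holds 99% of everything you put in, so there is no room for meaningful dephosphorylation in this digest.

Go ahead with the fibroblasts as planned. Dry the extract, dissolve it in your usual carrier and base the dilutions on 198 nmol, less whatever you used for analysis. Digestion releases one fatty acid per PA, so give the control wells the same carrier with oleic acid equimolar to the LPA.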